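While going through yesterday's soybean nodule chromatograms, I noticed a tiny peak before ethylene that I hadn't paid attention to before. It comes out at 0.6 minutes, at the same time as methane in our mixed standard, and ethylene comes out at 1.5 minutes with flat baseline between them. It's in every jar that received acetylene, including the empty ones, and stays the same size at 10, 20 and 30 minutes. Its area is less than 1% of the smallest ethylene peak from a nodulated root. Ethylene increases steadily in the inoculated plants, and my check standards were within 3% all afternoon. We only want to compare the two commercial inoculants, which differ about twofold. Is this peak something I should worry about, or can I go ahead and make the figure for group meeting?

Go ahead and make the figure. The peak is almost certainly methane, a common impurity in acetylene. It matches your methane standard, appears in jars without roots and doesn't grow with time. With flat baseline between the peaks, it isn't affecting your ethylene integration.

Calculate each jar's rate from the ethylene slope over 10, 20 and 30 minutes, which also removes any constant ethylene contribution from the acetylene. Plot the individual plants with a mean and confidence interval for each inoculant. I'd use µmol ethylene per plant per hour for the main comparison. If you have nodule dry weights, a second panel per gram of nodule will show whether the better inoculant gives more nodule tissue or more active nodules.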